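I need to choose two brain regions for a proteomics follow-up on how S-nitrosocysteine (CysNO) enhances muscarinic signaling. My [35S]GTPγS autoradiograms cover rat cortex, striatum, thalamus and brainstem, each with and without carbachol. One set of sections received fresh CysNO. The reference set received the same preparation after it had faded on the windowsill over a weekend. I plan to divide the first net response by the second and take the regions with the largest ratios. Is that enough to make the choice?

Hold off on ranking, because your denominator may be suppressed. CysNO aged in light and air can nearly abolish receptor-stimulated binding in brain sections. Your largest ratios could therefore mark the regions where the old solution did most harm. Fading tells you that the donor has gone, but its breakdown products may be active.

1. Run adjacent sections with no treatment, pH-matched vehicle, fresh CysNO and faded CysNO, measuring basal and agonist binding for each.
2. Include other receptors, especially adenosine A1, which fresh donor barely affects. If the faded stock suppresses every response, discard the ratios based on it.
3. For each region, calculate 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal), and rank the fresh-donor values.
4. In the leading regions, confirm that 1 mM dithiothreitol during labeling removes the enhancement and that fresh S-nitrosoglutathione reproduces it, while nitroprusside and 8-bromo-cGMP do not.

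Evidence on aged donor is qualitative and limited to one aging condition, so only this direct comparison will tell you how your weekend stock behaves.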